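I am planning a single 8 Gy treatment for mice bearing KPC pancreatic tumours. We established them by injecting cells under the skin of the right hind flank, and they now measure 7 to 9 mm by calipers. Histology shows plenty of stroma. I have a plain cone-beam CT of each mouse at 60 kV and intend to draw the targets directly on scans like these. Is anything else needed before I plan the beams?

Plain CT is suitable here. Pancreatic tumours become hard to locate when they grow inside the abdomen, pressed against organs of almost identical attenuation. For spontaneous KPC tumours in that position, intravenous Fenestra LC given a day earlier can reveal the mass through slow uptake. Yours are under the flank skin, where they bulge outwards against air and can be felt and measured. You can contour them as usual without contrast.

1. Anaesthetise the mouse, keep it warm, and position it with the tumour facing away from the trunk and clear of the bed. Avoid flattening the mass with tape.
2. Acquire a fresh scan in the treatment position with your existing settings. Flank skin moves easily, so an earlier scan may misplace the target.
3. Trace the outer surface on each slice. Follow the deep edge along the fat plane or the surface of the underlying muscle, and review the outline in all three planes.
4. Compare its length and width with caliper readings taken that day. Calipers include skin, so small differences are expected, but a large mismatch calls for another look.
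5. Add your facility's usual setup margin and place the isocentre in the middle of the target.
6. Arrange opposed tangential beams that cover the tumour, including its base, while avoiding the abdomen and as much of the leg as possible.
7. Calculate the dose with your commissioned planning system. Check coverage at the superficial and deep edges, and inspect the dose to nearby bowel and bone.
8. Deliver the 8 Gy without moving the animal. If it shifts, repeat the scan before treating.
9. Follow tumour size, body weight and skin condition under your approved protocol.

Reconsider contrast if you later move to tumours growing within the pancreas itself.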